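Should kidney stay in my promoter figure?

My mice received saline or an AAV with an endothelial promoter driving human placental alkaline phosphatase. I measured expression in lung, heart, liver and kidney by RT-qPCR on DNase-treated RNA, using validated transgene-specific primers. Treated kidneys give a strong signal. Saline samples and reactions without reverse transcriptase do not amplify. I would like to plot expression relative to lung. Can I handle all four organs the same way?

Dropping kidney at the sight of this reporter's name would erase real expression from your figure. The familiar kidney problem belongs to enzyme assays, where native mouse phosphatase can withstand heat and L-homoarginine and hydrolyze the substrate. You measured the transcript, to which that activity contributes nothing. Your controls also argue against amplification of mouse transcripts or leftover vector DNA.

So yes, proceed normally:

1. Check that your reference genes are stable across these organs and that amplification efficiencies are close to 100%.
2. For each sample, calculate ΔCq = reporter Cq − mean reference Cq.
3. Subtract the same animal's lung ΔCq to obtain ΔΔCq. Relative expression is 2^(−ΔΔCq).
4. Calculate means and confidence intervals across mice on the ΔΔCq scale before converting. Show saline samples as not detected.
5. If an organ is silent, check it for vector genomes before concluding that the promoter is off there.

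Keep kidney in the plot and report renal reporter mRNA for the capsid, route and dose you used.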